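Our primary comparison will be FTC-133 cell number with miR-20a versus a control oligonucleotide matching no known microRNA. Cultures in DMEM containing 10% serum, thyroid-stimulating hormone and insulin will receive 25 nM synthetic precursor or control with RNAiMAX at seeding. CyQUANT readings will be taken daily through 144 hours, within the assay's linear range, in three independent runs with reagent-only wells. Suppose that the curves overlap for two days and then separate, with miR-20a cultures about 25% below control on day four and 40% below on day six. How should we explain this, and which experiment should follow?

Let's look at the timing first. The precursor must be loaded into the silencing complex, and existing target proteins must decay before growth changes, so two days of overlap makes sense. Ratios of 0.75 and then 0.60 mean we lose roughly a third to two-fifths of a doubling every two days, a modest, sustained effect.

Could transfection toxicity do this? We would expect an earlier deficit, and our control receives the same lipid and oligonucleotide dose, with reagent-only wells to reveal any effect of the control itself. Could CyQUANT mislead us? It measures DNA within its linear range, and a shift towards G1 is unlikely to lower DNA per cell enough to explain a gap widening to 40%.

We should conclude that raising miR-20a reduces net FTC-133 growth under these conditions, most likely by slowing proliferation, although the curves can't exclude increased death. Next, we should measure EdU incorporation with DNA content alongside annexin V at about 72 and 96 hours, collecting floating cells and including a seed-mutant precursor. That will separate slower cycling from death and test seed dependence before we pursue individual targets.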